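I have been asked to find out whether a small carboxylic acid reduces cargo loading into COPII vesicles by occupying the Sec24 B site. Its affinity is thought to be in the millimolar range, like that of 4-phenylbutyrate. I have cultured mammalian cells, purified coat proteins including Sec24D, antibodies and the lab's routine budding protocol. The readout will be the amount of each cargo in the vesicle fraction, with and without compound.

Before thawing anything, I need to look at the anion in our buffer. Routine recipes contain about 110–160 mM acetate. The B site recognizes carboxylates through clustered arginines, and acetate can bind there too. In tenfold or greater excess, it could weaken baseline cargo capture and hide part of my compound's effect. Ordinary budding would still work, so I would get no warning.

1. I will make 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Digitonin-permeabilized cells bud in this without sorbitol.
2. I will close the other routes by which acetate gets in. Permeabilizing in the old buffer is fine, but the final wash, resuspension and coat stocks must use chloride. NaCl will balance the sodium added with the compound.
3. Each 100 µL will contain cells equivalent to 25 µg protein, 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1, 2 µg Sec23/24 and 4 µg Sec13/31. I will titrate the compound, with 10 mM 4-phenylbutyrate as a reference that should roughly halve p24 packaging, although my cells may differ.
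4. I will incubate for just 10 minutes at 37°C to limit post-ER contamination, then collect and blot the vesicles.
5. Sec24D L750W will show me what complete blockade looks like.
6. Blockade also lowers vesicle yield, so I will divide each cargo's treated/control ratio by the mean ratio for syntaxin 5, membrin, Erv46 and Rer1, after confirming that they move together.
7. I will check membrane integrity with ribophorin I and a reaction without coat. Calnexin, BiP, GRP94 and ERp57 will not do, since blockade raises their corrected packaging severalfold.

How much acetate actually interferes with budding is not established. I can measure that by running both anions at equal ionic strength, each with and without compound.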